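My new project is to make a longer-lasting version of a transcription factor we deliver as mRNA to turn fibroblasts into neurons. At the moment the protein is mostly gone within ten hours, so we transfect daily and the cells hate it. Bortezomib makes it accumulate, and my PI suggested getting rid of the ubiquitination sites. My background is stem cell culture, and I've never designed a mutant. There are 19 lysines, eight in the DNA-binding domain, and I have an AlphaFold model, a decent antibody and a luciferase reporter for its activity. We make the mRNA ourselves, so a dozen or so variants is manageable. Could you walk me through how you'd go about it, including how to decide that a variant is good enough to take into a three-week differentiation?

I'd replace lysines with arginine in groups, initially sparing the DNA-binding domain, and test the likeliest sites singly.

1. Order templates for wild type, all 11 outside lysines replaced, three subsets of those, and the 11 plus domain lysines facing away from DNA. Add two or three single mutants in any region, chosen from PhosphoSitePlus ubiquitination sites or exposed, conserved lysines. Several substitutions in a folded domain can sometimes hide a stabilizing one, so a failed group doesn't exclude its lysines.
2. Add degron or phosphosite mutants, since ubiquitination can bypass lysines. For Ascl1 or Ngn2, include published serine-to-alanine versions.
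3. Transfect equal mRNA doses, then blot and measure luciferase at 6, 12, 24, 48 and 72 hours, noting variants that start low. Check that your antibody's epitope is unchanged.
4. Confirm the best by cycloheximide chase and combine them. If none lasts, improve the mRNA's UTRs and use N1-methylpseudouridine.

Advance a variant if, in three experiments, its 48-hour activity matches wild type's at 24 hours without extra toxicity. First run a one-week pilot, comparing alternate-day dosing with daily wild type for survival and TUJ1.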